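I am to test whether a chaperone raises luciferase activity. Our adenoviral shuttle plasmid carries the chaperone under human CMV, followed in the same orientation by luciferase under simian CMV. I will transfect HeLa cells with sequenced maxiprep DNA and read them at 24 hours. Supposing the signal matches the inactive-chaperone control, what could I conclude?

Related sequences flank a gene, so might a negative result just mean that the gene is gone? Such repeats can recombine and remove whatever separates them. In a growing adenoviral vector, these two promoters can nearly eliminate the intervening gene within three passages, despite only about 61% identity, which is why one would pair CMV with EF1α there.

That loss builds up during vector replication, though, and my DNA goes straight from bacteria into the assay. Even duplicate CMV promoters can propagate stably as plasmids. With the usual expression controls, I could conclude that the chaperone gives no detectable benefit under these conditions. I'll transfect the plasmid as it is.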